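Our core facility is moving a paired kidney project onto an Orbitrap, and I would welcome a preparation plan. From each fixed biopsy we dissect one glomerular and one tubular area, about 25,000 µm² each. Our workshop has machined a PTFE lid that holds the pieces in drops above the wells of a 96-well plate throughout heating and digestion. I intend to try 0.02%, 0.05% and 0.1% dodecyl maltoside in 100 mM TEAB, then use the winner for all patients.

Your series is missing the likeliest winner, which is no detergent. Your lid is effectively a Teflon hanging-droplet chip, and changing the spectrometer does not alter what happens in the drop. With so little surface available to bind protein, dodecyl maltoside probably offers little protection, and identifications tend to decline as it increases. Your three doses could reveal only the least harmful one.

Make 13 µL of plain 25 mM TEAB the reference, since dilute buffer also tends to work better. Compare it with 0.02% and 0.1% detergent in that same buffer. Do run this pilot, because laboratories disagree and neither kidney nor your lid can be assumed to behave identically.

Allocate at least five matched areas to each arm. Give all of them 40 minutes at 90 °C and a one-hour trypsin/Lys-C digest at 37 °C, checking that the drops stay attached. Search each arm separately so that transferred identifications cannot hide differences. Judge protein counts, variability and missed cleavages alongside blanks, then use one recipe for both members of every pair.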